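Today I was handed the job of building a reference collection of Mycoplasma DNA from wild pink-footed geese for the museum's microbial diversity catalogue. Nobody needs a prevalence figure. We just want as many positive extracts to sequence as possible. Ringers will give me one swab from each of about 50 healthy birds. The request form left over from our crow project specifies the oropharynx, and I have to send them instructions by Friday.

My yield depends on where these organisms live. The crow form assumes the airway, but goose mycoplasmas are associated with the cloaca and reproductive tract, including in thriving wild flocks. Copying it could leave me with almost nothing to sequence, however broad my primers are.

I will therefore request cloacal samples. The ringers should gently rotate a sterile synthetic swab against the lining, 1–2 cm in, chill it in PCR-compatible preservative, and freeze it that day at −20 °C or below.

I will screen by genus-specific 16S PCR, with an internal control for faecal inhibition. Then I will test for M. anserisalpingitidis, confirming some by partial rpoB sequencing, and for M. anseris, M. anatis and M. cloacale. Unmatched positives get 16S sequencing, since they could be unnamed species.

I am extrapolating from modest evidence in closely related geese. If I can get fresh carcasses, I will swab both ends and see which gives more positives that the other misses. Every catalogue entry will record its host and site.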